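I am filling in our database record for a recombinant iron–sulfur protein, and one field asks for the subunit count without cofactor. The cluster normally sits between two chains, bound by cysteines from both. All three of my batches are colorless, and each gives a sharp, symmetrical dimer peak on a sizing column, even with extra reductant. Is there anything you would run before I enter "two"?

Lack of color does not show that a cysteine site is empty. Stray zinc can fasten two chains together there, batch after batch, even in reductant. Leave the field blank for now.

Give one sample a night at room temperature in 100 mM dipicolinic acid, buffered at pH 7.0, then size it against an untreated control. Also size a folded variant lacking the bridging cysteines. Enter "one" if both are monomers and anaerobic cluster loading, after chelator removal, dimerizes only the wild type. Metal involvement is an inference with little precedent, which elemental analysis can test.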